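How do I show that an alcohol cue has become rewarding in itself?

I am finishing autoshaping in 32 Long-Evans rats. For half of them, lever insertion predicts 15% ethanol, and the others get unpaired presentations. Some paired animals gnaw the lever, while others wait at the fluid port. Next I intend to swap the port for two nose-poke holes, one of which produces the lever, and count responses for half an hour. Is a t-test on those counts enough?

The bigger problem is stopping after that half hour. With ethanol cues, conditioned reinforcement can be undetectable at first, then appear on the second and third days or only on the fourth. Schedule about four daily tests with no ethanol available.

Let each of the first three active pokes produce the lever for 2.5 seconds, then switch to variable-ratio 2. For each day, calculate (active − inactive) in paired rats minus (active − inactive) in unpaired rats. Fit group, hole and session together, with preplanned comparisons corrected for multiple testing. Plot both holes throughout, since a preference can come and go.

Also compare your lever gnawers, the sign-trackers, with the remaining paired rats. They may be the only animals showing the effect, which a group average would dilute.

A short habituation session is no substitute, because the first test can still be null afterward. The idea that exploring new holes hides the preference remains unproven.

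Laboratories differ here. The delay rests on ethanol work from one, while others commonly detect food-cue effects in a single session without describing habituation. Use your four days to see which timing applies.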